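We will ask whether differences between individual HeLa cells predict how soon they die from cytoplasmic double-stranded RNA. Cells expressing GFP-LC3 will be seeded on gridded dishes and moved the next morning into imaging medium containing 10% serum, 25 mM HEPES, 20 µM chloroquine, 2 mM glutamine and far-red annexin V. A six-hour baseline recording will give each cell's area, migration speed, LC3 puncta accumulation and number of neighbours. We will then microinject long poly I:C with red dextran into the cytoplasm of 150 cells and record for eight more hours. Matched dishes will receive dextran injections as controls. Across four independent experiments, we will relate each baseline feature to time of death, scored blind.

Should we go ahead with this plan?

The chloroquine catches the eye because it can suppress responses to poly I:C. Every cell will have spent six hours in it before injection, which amounts to an inhibitor pretreatment. Is there evidence that the response being timed is independent of what the drug blocks? The plan offers only the delivery route, and it has no drug-free dishes to test that assumption. That justifies a check, but reasoning goes no further. A small amount of experimental evidence indicates that injected poly I:C kills HeLa less effectively when endosomal acidification is blocked. Cytosolic PKR gives partial killing, while the full response also needs TRIF, presumably downstream of TLR3. You would risk finding predictors of a weakened response, with many cells outlasting the recording.

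I would change the medium before going ahead, removing chloroquine and using no other acidification blocker. Baseline LC3 puncta counts can replace drug-driven accumulation. Run one small pilot comparing poly I:C injections with and without chloroquine, each with its dextran control, to reveal any protection and confirm that eight hours suits the untreated cells.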